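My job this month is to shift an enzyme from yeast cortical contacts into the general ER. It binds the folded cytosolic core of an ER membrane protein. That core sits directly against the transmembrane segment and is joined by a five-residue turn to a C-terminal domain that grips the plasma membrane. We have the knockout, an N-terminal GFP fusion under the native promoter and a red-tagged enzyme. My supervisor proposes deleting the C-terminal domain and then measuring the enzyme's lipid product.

Cortical patches arise because an ER protein diffuses within its membrane until its plasma-membrane-binding domain catches the cell surface. Take that domain away, and the protein should spread through the ER, provided that what remains is well behaved.

That condition can fail when the deletion leaves a long disordered linker hanging free. Ist2 without its terminal anchor tends to mislocalize and look aggregated, which is a reason to consider grafting its binding region onto something else. My protein has only a five-residue turn between folded parts. No long chain will be left loose, so I will make the deletion as proposed.

1. I will place the stop codon in the turn, preserving the whole core, and keep the same promoter, tag and vector. Then I will sequence the construct.

2. I will transform the knockout with the truncation, the full-length fusion and empty vector. With no native copy present, nothing can pair with the truncated protein and hold it at the cortex.

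3. I will image several transformants with an ER marker and a tagged tricalbin, using identical settings. I expect the truncation to lose its enrichment at contacts and gain a clear nuclear ring. Some peripheral signal should remain, because cortical ER is still ER. Results with shortened tethers vary from lab to lab, so these routine pictures will also be my check that this one behaves.

4. I will see whether the red enzyme follows the green signal to the nuclear envelope. A binding-site mutant will show what unrecruited enzyme looks like.

5. I will measure the lipid product in independent cultures of all three strains, grown and harvested together.

If localization and recruitment are as expected, I will read a difference from full-length as the effect of releasing this complex from contacts. I see no need for a new carrier or a substitute anchor.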